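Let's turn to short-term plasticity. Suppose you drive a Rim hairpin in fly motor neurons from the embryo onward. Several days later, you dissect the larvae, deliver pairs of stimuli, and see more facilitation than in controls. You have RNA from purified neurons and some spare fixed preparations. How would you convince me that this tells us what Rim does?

Most of you would show that Rim dropped and that sequence-related transcripts didn't. But active-zone components can decline together. Silencing Rbp, for instance, can remove about half the unc-13 message and nearly as much Unc-13A protein as silencing unc-13 itself. Whether your Rim hairpin behaves similarly is something you must test. Give unc-13, cac and Rbp equal standing with Rim in your qPCR, replicate enough to resolve a 30% decrease, and stain for whatever falls. If a partner is down, your facilitation belongs to a compound manipulation until you separate the contributions.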